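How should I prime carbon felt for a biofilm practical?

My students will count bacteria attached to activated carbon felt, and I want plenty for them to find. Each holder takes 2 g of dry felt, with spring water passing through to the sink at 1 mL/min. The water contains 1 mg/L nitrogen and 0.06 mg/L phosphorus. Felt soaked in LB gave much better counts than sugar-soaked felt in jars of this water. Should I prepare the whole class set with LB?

The usual approach is to carry the jar winner forward, but jars ration minerals in a way your holders do not. LB wins there because it brings its own nitrogen and phosphorus. Running water keeps delivering both, and adsorbed sucrose can then support several times more biofilm.

Work out supply as concentration × flow × time ÷ dry mass. Eight days gives you 5.8 L per gram, carrying about 5.8 mg nitrogen and 0.35 mg phosphorus. A preload of 10 mg substrate carbon needs roughly 1.2 mg and 0.26 mg respectively, so sucrose is a good candidate.

Shake each gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours, confirm uptake from the fall in dissolved organic carbon, rinse briefly and start the flow. Aim for a class near day eight, because the boost fades.

This advice rests on granular carbon in one groundwater, and felt may hold sugar differently. Rehearse with sucrose, LB and untreated felt in flowing holders, sonicating identically and comparing cells per dry gram.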